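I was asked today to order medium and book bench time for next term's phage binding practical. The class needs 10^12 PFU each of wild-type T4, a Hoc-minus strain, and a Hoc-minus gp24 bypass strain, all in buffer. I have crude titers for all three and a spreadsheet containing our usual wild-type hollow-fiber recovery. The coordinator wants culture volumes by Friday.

Each volume equals required PFU divided by (crude titer × recovery), so my order depends on recovery. I cannot borrow the wild-type figure for the strain missing both proteins, because pumped filtration may inactivate it even though losing Hoc usually seems harmless. I will book gravity size exclusion for it and measure recovery on an aliquot, dividing output titer × volume by input titer × volume. With evidence this limited, there is no loss factor to look up. Either mutant gets cartridge time only after repeated pilots beside wild type deliver enough.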